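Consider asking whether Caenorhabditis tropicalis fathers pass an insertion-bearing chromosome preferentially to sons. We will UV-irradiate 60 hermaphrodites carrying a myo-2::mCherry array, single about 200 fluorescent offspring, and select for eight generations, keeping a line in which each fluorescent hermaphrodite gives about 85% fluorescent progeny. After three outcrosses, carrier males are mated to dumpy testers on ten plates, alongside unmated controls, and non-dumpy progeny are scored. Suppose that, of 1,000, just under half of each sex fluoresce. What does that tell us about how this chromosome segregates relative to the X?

We learn nothing about that chromosome, because our marker is almost certainly still extrachromosomal. Could selection have merely favoured a well-transmitted array? The brood ratios say so. A selfing insertion heterozygote should give 75% fluorescent progeny, and a third of those should be homozygotes that breed true. After eight generations we should readily have found 100% broods, yet every parent gives about 85%. Outcrossing would not remove a free array, and its transmission through males could easily be just under half. Our counts therefore show only that this array reaches sons and daughters about equally. We need a line that breeds true and maps to an autosome, and can then repeat the cross with heterozygous males.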